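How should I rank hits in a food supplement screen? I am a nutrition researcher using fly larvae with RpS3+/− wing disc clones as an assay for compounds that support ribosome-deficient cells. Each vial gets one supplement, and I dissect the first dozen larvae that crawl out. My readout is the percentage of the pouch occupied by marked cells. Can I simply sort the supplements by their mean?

Sex the larvae first, or your ranking may reflect how many females you picked. Minute cells cover far less pouch in males, so a female-rich dozen can make an inert supplement look helpful. Choose one sex and rank each supplement against unsupplemented larvae of that sex from the same heat shock. The gap is absent from neutral clones and survives a move to autosomal FLP, so changing FLP won't remove it. Before claiming that a hit reduces killing, measure apoptosis at clone borders, which shows no detectable sex difference despite the coverage gap.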